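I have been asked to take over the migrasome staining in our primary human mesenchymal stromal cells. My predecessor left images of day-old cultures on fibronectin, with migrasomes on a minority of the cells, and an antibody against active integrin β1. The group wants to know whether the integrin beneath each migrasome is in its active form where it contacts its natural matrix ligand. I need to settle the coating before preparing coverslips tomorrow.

Does the modest yield call for a different surface? It would if I were simply after as many migrasomes as possible. These cells can produce them through edge retraction without travelling, so a coating picked for integrin binding may yield fewer than poly-L-lysine does.

My question, though, concerns contact with a natural ligand. The matrix is part of what I am measuring. Poly-L-lysine holds cells by charge, and whatever serum proteins settled on it would give me a poorly defined surface. Fibronectin is the right choice.

I will coat at 5 µg/cm², which means 0.25 mL of a 40 µg/mL solution over 2 cm². I will plate passage 3–5 cells well apart and fix them with paraformaldehyde after about 24 hours. Wheat germ agglutinin will outline the fibres, TSPAN4 will help confirm the migrasomes, and I will image the integrin signal at the plane of the glass. A few spare coverslips should make up for the cells that have nothing to score.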